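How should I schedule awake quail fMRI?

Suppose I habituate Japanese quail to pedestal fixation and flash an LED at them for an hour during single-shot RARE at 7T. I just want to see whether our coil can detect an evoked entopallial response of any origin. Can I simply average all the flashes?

A flat average could make you blame the coil when the eyes were shut. Pigeons can appear to sleep once habituated, and when pedestal-fixed they drink with little effect on head stillness or 7T RARE images. Whether quail do likewise needs checking.

Record the eyelids. If your birds doze, start with approved overnight water withdrawal, if suitable for quail, and a small sip at each flash. Verify that the eyes stay open and that motion and temporal signal-to-noise resemble rest. Then average, and call the result light plus water.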